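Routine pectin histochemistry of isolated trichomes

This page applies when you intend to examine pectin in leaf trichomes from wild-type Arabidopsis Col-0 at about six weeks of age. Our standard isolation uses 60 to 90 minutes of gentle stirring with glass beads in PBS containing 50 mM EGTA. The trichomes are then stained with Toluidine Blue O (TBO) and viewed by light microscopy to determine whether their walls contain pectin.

The detail that matters is the stirring. Unlike vortexed trichomes, most stirred ones show little color after 5 minutes in TBO, which is easily mistaken for pectin loss. The contrast is a visual one whose size has not been measured.

1. Incubate in TBO for about an hour, because by then stirred trichomes also look pinkish purple.
2. Put another aliquot in Ruthenium Red, because it reddens trichomes evenly after either release method. It detects pectin but cannot exclude the loss of some.
3. Check your preparation by vortexing half with beads for 3 × 30 seconds and staining both halves for 5 and 60 minutes. This exposes any effect of handling.
4. For intensity comparisons, also try 5, 30, 60 and 120 minutes, and take a time when all groups are steady. This may improve comparability, but that is unproven.

Keep 5 minutes if both halves stain that quickly. Should neither stain in an hour, check the dye and Ruthenium Red before declaring pectin gone. Where the stirred half needs the full hour, use it routinely.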